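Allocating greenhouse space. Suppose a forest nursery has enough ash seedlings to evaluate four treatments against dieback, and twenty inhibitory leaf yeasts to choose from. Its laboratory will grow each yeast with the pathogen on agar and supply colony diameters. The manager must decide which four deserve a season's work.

Choosing the four smallest colonies risks excluding every yeast that prevents regrowth. Such yeasts typically reduce growth by about a third, as other inhibitory yeasts do, while the strongest inhibitor can leave the fungus fully viable.

The laboratory should therefore supply two measurements, from triplicate plates of at least two pathogen strains, since regrowth can vanish in one strain and persist in another. The first is inhibition, 100 × (C − T)/C, from diameters alone (C) and in coculture (T), taken before controls reach the rim. It is judged against a non-antagonistic isolate, which itself gives roughly 15–30%.

The second is recovery. Equal plugs of pathogen from every plate spend two weeks on fresh medium, and their growth is expressed as a percentage of the untreated control. Yeast outgrowth is recorded. A zero counts as a kill only after confirmation with washed, yeast-free mycelium or viability staining.

Whether killers protect seedlings better is the question for the greenhouse. Where the measurements disagree, the manager should verify identity and safety, then share the four places between killers and reversible inhibitors.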